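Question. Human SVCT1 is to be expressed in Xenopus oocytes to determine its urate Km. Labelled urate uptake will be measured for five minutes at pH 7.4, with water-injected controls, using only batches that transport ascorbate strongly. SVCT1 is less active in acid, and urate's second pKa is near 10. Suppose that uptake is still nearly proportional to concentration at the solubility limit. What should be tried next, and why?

Model answer. Poor expression is the usual suspect in oocytes, but selecting batches by ascorbate transport excludes it.

The experiment needs conditions in which activity has not been measured, and the information supplied invites us to extrapolate. That is unsafe. A decline on one side of neutrality says nothing certain about the other, and a pKa describes the bulk solution without establishing what rate a protein will achieve in it.

Alkali would dissolve more urate. A candidate might reject it by halving uptake for dianion formation, then mirroring the acid sensitivity to reach about 40%. This could underestimate activity more than twofold and forfeit the saturation curve.

In HEK293 cells, SVCT1 transports urate about equally at pH 10 and 7.4 in five-minute assays. This is an empirical finding, lightly replicated and unexplained, and it does not prove that the dianion is carried. Oocytes may behave differently.

The next experiment is therefore a comparison of 10 µM labelled urate at both pH values, in sodium-matched oocyte saline, with 20 mM CAPS at pH 10. Use a linear incubation period, subtract water-injected controls at each pH, and put a confidence interval on the clearance ratio. A substantial change means staying neutral and reporting clearance. A ratio near one, with intact oocytes, justifies a series to 1.5 mM at pH 10. Report the Km as an alkaline value, poorly constrained if it lies near the top concentration.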